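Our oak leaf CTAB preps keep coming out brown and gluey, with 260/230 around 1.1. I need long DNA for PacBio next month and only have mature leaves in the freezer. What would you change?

Brown suggests oxidized phenolics and glue suggests polysaccharides, so my first change would be a sorbitol wash before lysis.

1. Grind about 1 g without midribs in liquid nitrogen, never letting it thaw.

2. Wash in cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA and 1% PVP-40, with fresh 1% mercaptoethanol. Spin at 3,000 to 5,000 g for five minutes, repeating until the supernatant is clear and runny.

3. Lyse in 15 mL of 3% CTAB buffer with 1.4 M NaCl, 2% PVP and 1% mercaptoethanol at 55 to 60 °C for 30 to 45 minutes.

4. Treat with RNase and extract twice with chloroform:isoamyl alcohol, mixing gently and using wide-bore tips.

5. Precipitate with room-temperature isopropanol and hook the DNA out promptly, since spinning brings down contaminants. Wash twice in 70% ethanol and dissolve overnight.

Aim for 260/230 near 2, similar Qubit and NanoDrop readings, and most DNA above 30 kb. Try two samples this week. If they stay gluey, isolate nuclei first and purify on a Qiagen Genomic-tip. I wouldn't try rescuing the brown preps, because oxidized phenolics bind DNA essentially irreversibly.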